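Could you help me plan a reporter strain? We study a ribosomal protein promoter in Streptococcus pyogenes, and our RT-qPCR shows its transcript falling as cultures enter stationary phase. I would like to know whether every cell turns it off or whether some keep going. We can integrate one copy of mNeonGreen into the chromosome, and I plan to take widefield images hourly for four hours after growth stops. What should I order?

A cell's fluorescence reflects protein made earlier, minus what growth has diluted and proteases have removed. Once growth stops, plain mNeonGreen lingers, so silent cells still look active.

Order codon-optimized mNeonGreen followed by the full S. pyogenes ssrA degradation tag, with its last three residues changed to LDD, and a stop. The usual compromise ending, ASV, leaves single-copy cells almost invisible in this species. LDD, although often considered stable, keeps them visible and loses about half its signal in three hours without synthesis.

Build untagged and promoterless controls at the same site. Grow cells in RPMI-based defined medium, start with a 100× objective and 300 ms exposures, and confirm that growing cells clearly outshine the promoterless control.

Support for this choice comes from one strain and promoter, so measure your own decay. If your strain is susceptible, give exponential cultures 100 µg/mL spectinomycin or water. From background-subtracted fluorescence, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Repeat the block at arrest, and compare treated and untreated cells before calling bright ones active.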